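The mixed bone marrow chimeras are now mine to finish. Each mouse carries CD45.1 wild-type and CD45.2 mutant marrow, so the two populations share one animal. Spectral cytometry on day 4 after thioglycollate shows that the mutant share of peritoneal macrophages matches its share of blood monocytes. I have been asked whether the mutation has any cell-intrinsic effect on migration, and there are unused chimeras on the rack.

That share is built up over days, as each population enters the cavity and drains from it. Mutant cells that arrive late but also linger could end up at exactly the expected percentage. Sharing a host doesn't protect me from this. It is only a possibility, but I can check it.

I need to make the cells leave on cue. After confirming that our LPS depletes wild-type macrophages, I'll randomize day-4 chimeras to 1.25 µg intraperitoneally or PBS and harvest at four hours. I'll add counting beads, because percentages can't tell me how many cells went.

For each donor population, I'll divide the geometric mean count after LPS by that after PBS. I'll compare those retentions through the genotype-by-treatment interaction on log counts, with mouse as a random effect. Greater mutant retention would point to an exit defect.

Whatever the cytometer says, I'll also sort both populations from LPS-free animals for transwells, with and without MCP-1. I won't write "normal" unless both assays' intervals fit within margins I chose beforehand.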